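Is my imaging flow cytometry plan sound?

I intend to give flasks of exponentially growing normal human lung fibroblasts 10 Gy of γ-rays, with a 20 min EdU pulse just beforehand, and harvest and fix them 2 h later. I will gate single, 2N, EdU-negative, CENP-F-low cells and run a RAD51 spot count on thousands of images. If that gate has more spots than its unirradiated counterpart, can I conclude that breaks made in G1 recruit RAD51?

Not yet, because your gate also admits newborn daughters of irradiated cells. In these fibroblasts, cells hit before division can complete mitosis within 2 h and show RAD51 foci in G1. You cannot rely on the G2 checkpoint to stop them. The parents were past S phase during your pulse, so the daughters are EdU-negative, 2N and CENP-F-low. Collecting more events will not separate them.

Add flasks given 50 ng/mL nocodazole 1 h before exposure, and keep the drug present through harvest until fixation. Include vehicle flasks and shams for both treatments, and gate everything identically, excluding mitotic images.

Check in the same run that the drug eliminates anaphases and telophases, which is easy on companion coverslips, and that S/G2 cells retain their RAD51 spots. If either check fails, try a different mitotic inhibitor or live tracking.

Then let the comparison decide. An unchanged G1 signal means inheritance is negligible, while a reduced one leaves at most the remainder for G1 damage. If it vanishes, call it carry-over and keep the block in future runs.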